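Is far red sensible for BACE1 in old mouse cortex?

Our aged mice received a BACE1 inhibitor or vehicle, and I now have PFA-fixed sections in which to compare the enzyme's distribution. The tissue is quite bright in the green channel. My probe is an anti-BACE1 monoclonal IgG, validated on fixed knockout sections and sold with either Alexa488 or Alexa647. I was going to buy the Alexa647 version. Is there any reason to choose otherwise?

Best answer: Go ahead with Alexa647. Dye choice can make or break binding when the probe is a small inhibitor, because the dye makes up about half of the ligand. In that setting, Alexa647 can weaken binding so much that fixed samples fail to stain. Your probe is an IgG, roughly a hundred times the mass of the dye, and the inhibitor is only the animals' treatment. Choosing the channel with less autofluorescence is therefore right. Titrate the antibody as usual, include unstained and knockout sections, and image both groups with identical settings.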